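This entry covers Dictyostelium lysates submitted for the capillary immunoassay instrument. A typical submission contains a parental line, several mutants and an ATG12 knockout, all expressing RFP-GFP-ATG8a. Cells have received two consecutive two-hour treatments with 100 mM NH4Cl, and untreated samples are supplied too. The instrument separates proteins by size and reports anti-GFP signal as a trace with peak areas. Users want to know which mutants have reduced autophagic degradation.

1. Analyze the trace from 20 to 100 kDa, and turn off any preset that scores only free GFP. Cleavage can leave RFP and GFP joined, so a 27 kDa window may read almost zero in healthy and defective strains alike.

2. Locate the full reporter near 70 kDa and RFP-GFP near 54 kDa, adjusting for your linkers. Treat the smaller species as the candidate product, because discarding it as an intermediate can discard the entire signal.

3. Run parallel capillaries with anti-RFP and, if available, anti-ATG8a, since apparent sizes can shift in capillaries. Both peaks should contain RFP, and only the larger should contain ATG8a.

4. Using baseline-corrected anti-GFP areas, calculate RFP-GFP / (RFP-GFP + full reporter). Compare only identically treated samples, because NH4Cl slows digestion and the index is relative.

5. Confirm that the knockout scores below the parent. The expected pattern rests on blots of one construct under one treatment, so it needs this local check. A residual peak is plausible.

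6. Add a 27 kDa peak to numerator and denominator only if controls show that it depends on autophagy. Its absence is no reason to reject a run.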